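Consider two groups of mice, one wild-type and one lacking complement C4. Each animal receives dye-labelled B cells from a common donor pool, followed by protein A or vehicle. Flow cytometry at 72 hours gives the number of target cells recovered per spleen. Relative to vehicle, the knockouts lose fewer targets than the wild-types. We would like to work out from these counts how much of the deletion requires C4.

Define depletion within each genotype as D = 1 − (treated target recovery / mean vehicle recovery). Protein A first forms complexes with circulating IgG, so D depends on both the effector and the antibody pool, A. We have measured:

Gap = D(C4 present, wild-type A) − D(C4 absent, knockout A).

Adding and subtracting D(C4 absent, wild-type A) splits this into two terms:

Effector term = D(C4 present, wild-type A) − D(C4 absent, wild-type A).

Antibody term = D(C4 absent, wild-type A) − D(C4 absent, knockout A).

Lifelong deficiency can change A, so the antibody term could be the whole gap. Equal IgG totals do not cancel it, since subclasses differ greatly in supporting depletion.

To shrink that term, we must supply a common pool. Give both genotypes, vehicle controls included, 1 mg of polyclonal human IgG from one batch intraperitoneally, 24 hours before transfer. Challenge four hours after transfer, harvest at 72 hours, and recalculate the gap with its confidence interval.

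A surviving gap favours the effector term. If it vanishes, C4 is not required under these conditions, although abnormal knockout antibodies remain an inference until measured.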